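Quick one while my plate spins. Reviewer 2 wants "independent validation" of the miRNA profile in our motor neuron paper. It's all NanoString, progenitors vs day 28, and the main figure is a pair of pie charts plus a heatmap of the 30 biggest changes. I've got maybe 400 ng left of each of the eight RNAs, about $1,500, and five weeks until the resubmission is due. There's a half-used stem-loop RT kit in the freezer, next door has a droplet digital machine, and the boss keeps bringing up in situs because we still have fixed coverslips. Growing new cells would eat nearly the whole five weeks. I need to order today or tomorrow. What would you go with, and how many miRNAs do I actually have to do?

I'd do stem-loop RT and droplet digital PCR on all eight RNAs. There's no required number, and five miRNAs is defensible and about what $1,500 covers. Include miR-124 even if it counted low, since it can dominate neurons yet be missed by the human v1 panel (other versions need checking). Add the two biggest pie slices, a strong riser and faller (overlap them to fit), and a stable reference.

Order assays, droplet consumables and matching synthetic RNAs today, after checking prices and next door's chemistry. Use 10 ng per RT, and pilot cDNA dilutions, since abundant miRNAs saturate droplets.

The synthetics correct for RT efficiency, which matters because the pies are your weak point. NanoString efficiency varies by probe, so fold changes may hold while rankings shift, and a missed miRNA inflates every slice. I'd replace the pies with bars labeled as counts. If miR-124 was missed, multiply its copy ratio to each of two well-counted miRNAs by their counts, average, and recompute any shares, labeling it as PCR-derived.

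If the machine is booked, use qPCR with standard curves. Skip in situs unless the reviewer wants localization.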